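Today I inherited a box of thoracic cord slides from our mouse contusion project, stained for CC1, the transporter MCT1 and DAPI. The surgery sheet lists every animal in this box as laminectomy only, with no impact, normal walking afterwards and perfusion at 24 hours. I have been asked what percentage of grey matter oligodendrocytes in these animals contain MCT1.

CC1's reliability in grey matter depends on whether the cord has been injured. A day after contusion, nearby neurons can pick up the label, and I would need SOX10 and NeuN to tell whose signal I was seeing. These animals are all shams, however, and CC1 works in sham grey matter. I will count in the ordinary way, marking nucleated CC1-positive cells, scoring MCT1 against a fixed threshold, and dividing double-positive cells by all marked cells for each mouse. I can report that as oligodendrocyte expression.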